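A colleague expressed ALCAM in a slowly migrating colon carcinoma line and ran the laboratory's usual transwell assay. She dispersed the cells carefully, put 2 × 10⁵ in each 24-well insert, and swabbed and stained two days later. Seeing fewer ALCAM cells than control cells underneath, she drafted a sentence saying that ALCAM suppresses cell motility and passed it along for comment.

That sentence could have the direction of the effect wrong. ALCAM promotes cell-cell adhesion, and her seeding covers roughly the entire membrane. Careful dispersal does not prevent cells from joining up again over two days. The stickier line may then remain above the filter even if its cells are individually more mobile.

She should repeat the assay with about 2 × 10⁴ cells per insert and a much shorter incubation, keeping her present density in parallel. Both lines need piloting, because controls alone will not expose the problem. Reasonable starting times are 4, 8 and 16 hours, kept below the doubling time. She should examine the tops before wiping and pick the earliest countable point with mostly separate cells in both sparse groups. If few cross, she should score the full membrane and add replicates before raising density or duration.

Next she should compare ALCAM-to-control ratios between densities at the same time point. Evidence for reversal is slim, and matching ratios below one would support her sentence. If they differ, she should report them unpooled and base her claim about individual motility on the sparse condition.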